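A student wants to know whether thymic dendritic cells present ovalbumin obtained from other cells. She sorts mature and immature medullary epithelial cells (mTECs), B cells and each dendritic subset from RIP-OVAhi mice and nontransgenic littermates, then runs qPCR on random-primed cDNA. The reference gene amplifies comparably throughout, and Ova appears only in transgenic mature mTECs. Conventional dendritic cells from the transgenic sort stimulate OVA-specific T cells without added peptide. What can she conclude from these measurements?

The analysis follows from how RNA becomes a qPCR signal.

1. Suppose a population contains S sense copies and A antisense copies of the target region. Only sense RNA can encode ovalbumin.

2. Random primers copy both strands, and PCR makes the same product from either cDNA. The signal therefore reflects roughly S + A.

3. A positive well alone cannot establish that S is above zero. This matters in RIP-mOVA thymus, where several antigen-presenting subsets, including dendritic cells, give Ova signal, possibly through antisense transcription. There one would prime separate reverse transcriptions with the reverse primer for sense and the forward primer for antisense.

4. A negative well is simpler. Neither quantity can be less than zero, so if their sum is below detection, S is below detection too. This student has surveyed her own RIP-OVAhi mice and found signal only in mature mTECs. There is no dendritic cell signal to assign to a strand, and ordinary qPCR is sufficient.

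5. She can therefore quantify as usual. For each sample with signal, she calculates ΔCt = Ct(Ova) − Ct(reference), subtracts the mean mature mTEC ΔCt to obtain ΔΔCt, and reports 2^(−ΔΔCt). She lists the remaining populations as not detected and states the assay's detection limit.

6. She then reads the controls. Comparable reference amplification argues against failed cDNA synthesis in the negative fractions. The positive mTECs show that the Ova assay works, and the negative littermates show that its signal depends on the transgene.

7. Finally, she combines expression with function, using nontransgenic dendritic cells as the baseline for T cell stimulation. Cells that present ovalbumin while lacking detectable transcript meet the criterion for acquired antigen.

She should go ahead and report acquisition, with mature mTECs as the only source detected among the thymic populations surveyed. The conclusion concerns the secreted antigen of this line, and it does not establish how a membrane-bound antigen would travel.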